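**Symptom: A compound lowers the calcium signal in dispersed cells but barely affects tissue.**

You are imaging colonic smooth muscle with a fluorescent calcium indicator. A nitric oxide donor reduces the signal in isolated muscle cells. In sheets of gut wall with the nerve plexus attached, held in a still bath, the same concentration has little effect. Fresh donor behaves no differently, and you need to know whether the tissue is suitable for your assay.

**Possible cause:** Enteric neurons release nitric oxide and may already be driving the response to its limit. Dispersing the muscle removes that source. Raising the dose cannot overcome a saturated pathway, and a flat trace does not demonstrate compensation by excitatory nerves.

**Action:** Pretreat some sheets with a nitric oxide synthase inhibitor such as L-NAME, and hold others in vehicle for the same period. Leave guanylyl cyclase unblocked, because the donor needs it. Apply the original concentration and calculate the signal after minus the signal before at fixed times, using identical normalization. Compare the two groups directly, extending pretreatment until any improvement levels off. Avoid silencing nerves with cadmium or low calcium, which also disturbs the signal you measure.

**Interpretation:** A restored decrease supports saturation by the tissue's own supply. Baseline calcium activity should rise with the inhibitor or a scavenger. Without recovery, check inhibitor effectiveness, penetration, opposing nerve activity, and changes from dispersal. This advice extends limited neuronal evidence, so confirm it with these controls in your preparation.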